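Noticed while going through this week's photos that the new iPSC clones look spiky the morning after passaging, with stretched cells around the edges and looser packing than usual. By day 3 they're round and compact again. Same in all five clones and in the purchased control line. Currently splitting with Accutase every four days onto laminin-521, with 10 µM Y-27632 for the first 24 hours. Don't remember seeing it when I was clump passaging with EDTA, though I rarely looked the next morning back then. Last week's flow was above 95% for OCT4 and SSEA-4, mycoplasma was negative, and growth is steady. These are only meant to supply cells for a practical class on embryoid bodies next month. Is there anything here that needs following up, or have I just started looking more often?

Nothing here needs following up. That is the normal appearance of iPSCs after single-cell passaging with Y-27632. ROCK inhibition relaxes the tension that keeps colonies compact, and laminin-521 encourages spreading, so the cells look stretched and spiky until the inhibitor is removed and they pack together again. EDTA clumps keep their cell contacts and show less of this, so you have both changed method and started looking at the right moment to see it.

Recovery by day 3, the same pattern in the purchased line, and your flow and mycoplasma results all support carrying on as you are. I'd only look again if colonies stayed loose several days after inhibitor removal or developed spreading patches of flat, differentiated cells.

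For the class, freeze a few backup vials now and do one trial batch of embryoid bodies a couple of weeks ahead. Harvest at 70 to 80% confluence and seed about 3,000 to 9,000 cells per well in round-bottom, low-attachment 96-well plates. Include 10 µM Y-27632 for the first day, since single cells aggregate poorly without it, and spin the plate briefly to collect them. You should have visible aggregates within a day or two, and can give the students whichever clone forms them most evenly.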